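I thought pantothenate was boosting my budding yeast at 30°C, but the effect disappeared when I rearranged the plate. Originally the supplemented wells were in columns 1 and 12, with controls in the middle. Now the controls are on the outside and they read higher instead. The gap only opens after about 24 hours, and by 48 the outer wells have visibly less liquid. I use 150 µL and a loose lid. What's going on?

This is almost certainly an evaporation edge effect. The higher reading follows position, appears late and coincides with visible liquid loss. Drying concentrates the medium and changes the meniscus and light path, so outer wells both grow and read differently. Temperature gradients can contribute, but would usually show earlier.

Next time, fill the 36 perimeter wells with 200 µL of sterile water or medium and use only the inner 60, with treatments randomised and a few blanks among them. Tape the lid's edge with micropore tape and use a humid box if the plate sits in an incubator. In a reader, try an optically clear, gas-permeable seal. Avoid airtight film, which changes aeration and can bulge as the yeast produce CO2.

To check the fix, run the same culture in every inner well for 48 hours and look for a pattern by position. Weighing the plate before and after gives you the overall loss. If drying persists, use tubes or flasks.

For now, you have no evidence of a pantothenate benefit, though you can still compare exponential growth rates from before the gap opened. Check your medium before repeating, because YPD and standard yeast nitrogen base already supply pantothenate. A fair test needs pantothenate-free medium and washed cells, precultured without it to run down their stores.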